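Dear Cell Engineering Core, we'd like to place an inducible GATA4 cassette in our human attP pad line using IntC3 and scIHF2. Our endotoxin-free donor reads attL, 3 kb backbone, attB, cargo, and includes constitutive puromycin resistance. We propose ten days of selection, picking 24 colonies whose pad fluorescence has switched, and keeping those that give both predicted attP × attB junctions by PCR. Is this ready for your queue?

Thank you for including the site order. Your acceptance rule specifies one recombination product, yet the donor contains a second site that the integrase can use. Screening for a single outcome of a branching reaction throws out the other outcomes along with the true failures. In your case, clones targeted through attL would fail the rule, and we might report no successes after discarding perfectly usable cells.

We expect that to be your main class of targeted clone. IntC3 favours attL over attB as the partner for genomic attP, and does not remove the backbone beforehand. The supporting evidence is limited and the cause unknown, so we would keep your existing primers as well.

Please send a revised map reading pad promoter, attP, backbone, unused attB, cargo, attL, pad reporter. Add one primer pair from the pad promoter into the backbone, and another from the far end of the cargo into the reporter. Include a map and primers for a backbone-free insertion, so that we can test all three routes together.

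Resistance and switched fluorescence don't identify the route, and you should budget for only about a third of those colonies being confirmed. Once the primers arrive we can start, and we will subclone the positives, sequence both junctions, and check internal order and copy number.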